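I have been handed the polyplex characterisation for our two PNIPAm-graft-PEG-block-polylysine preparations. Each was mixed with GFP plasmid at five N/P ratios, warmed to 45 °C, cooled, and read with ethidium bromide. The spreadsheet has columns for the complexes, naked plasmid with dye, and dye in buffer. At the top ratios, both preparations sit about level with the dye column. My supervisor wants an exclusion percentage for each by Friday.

I am tempted to write 100%, but I do not know what these wells would read without DNA. Such polymers can quench ethidium by roughly 25%. Suppose dye alone were 100 and naked plasmid 300. The real floor could be 75, and a complex reading 100 would retain about 12% of the DNA signal. That quenching estimate is only preliminary, so the spreadsheet supports a provisional range at best.

I need a new plate. Beside every complex (S), I will put a DNA-free well (P) with the same preparation, concentration, dye, buffer, timing and heating cycle. I will also reread dye alone (B) and naked plasmid (D). Then 1 − P/B gives me the quenching at each dose, and 100 × (S − P)/(D − B) gives relative accessibility, which I subtract from 100 for exclusion.

I will look for a plateau and confirm binding on a gel. I should also call the figures approximate, because polymer attached to DNA may quench differently.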